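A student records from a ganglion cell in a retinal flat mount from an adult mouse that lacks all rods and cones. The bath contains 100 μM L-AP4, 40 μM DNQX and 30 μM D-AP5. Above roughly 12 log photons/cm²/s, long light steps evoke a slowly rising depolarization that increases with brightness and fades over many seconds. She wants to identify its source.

**1. What reading would most people try first?**

They would attribute the response to melanopsin.

**2. When can trusting this cocktail mislead?**

With working photoreceptors, OFF signaling can persist, causing sustained hyperpolarization and offset bursts that population spike recordings may miss. Labs differ on this, so check such retinas by recording voltage before and after adding the GluK1 antagonist ACET (1 μM).

**3. Does she need ACET?**

No. Her retina has no rods or cones to drive OFF bipolar cells. She should measure the depolarization against baseline and report it as melanopsin-driven.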